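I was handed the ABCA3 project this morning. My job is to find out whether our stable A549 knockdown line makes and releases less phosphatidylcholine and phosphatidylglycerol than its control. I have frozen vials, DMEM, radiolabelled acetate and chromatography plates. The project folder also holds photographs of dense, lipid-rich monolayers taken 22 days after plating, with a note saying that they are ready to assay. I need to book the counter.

I shouldn't try to match those photographs. A549 cells left that long accumulate sterol esters and can regain SP-A while respiration falls and many die. Phosphatidylglycerol synthesis dwindles to almost nothing by about day 25. If my control barely makes it, I could miss a real knockdown effect entirely.

So I need young dishes, and two harvests. Day 4 suits phosphatidylglycerol, while day 7 should be near the secretion maximum. I'll plate 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feeding every two days. Each set gets its last 48 hours without serum, in 0.5 µCi/mL carbon-14 acetate.

I'll count extracted medium lipids, scale to the full volume and divide by protein, then see whether the result holds per cell. Cellular lipids go on the chromatography plates. Unlabelled companion wells get annexin V and propidium iodide, since shed membranes could pass for secretion.

The precise best day rests on thin evidence, and my lines may grow differently. I'll add day 10 to the first run and book the counter accordingly.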